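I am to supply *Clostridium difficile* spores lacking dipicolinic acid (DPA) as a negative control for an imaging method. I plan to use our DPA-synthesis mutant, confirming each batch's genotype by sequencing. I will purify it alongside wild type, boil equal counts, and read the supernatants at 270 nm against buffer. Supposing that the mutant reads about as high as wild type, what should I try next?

A strain mix-up would be anyone's first thought, but the sequencing will exclude that. What bothers me is that my blank contains none of the specimen. Whenever a specimen brings its own optical signal, such a blank leaves that signal to be booked as target. I remember the trouble with silk and tissue-matrix gels, where crosslinking reads low because the matrix's own fluorescence drops during the reaction, possibly through oxidation.

In my tubes, the unwanted contribution would come from other ultraviolet absorbers, such as proteins and nucleotides, and would push the reading up. I might discard a perfectly good negative control, or go hunting for a second route to DPA.

DPA-less spores of this species can give high A270 with no boiling at all, so a match to wild type would not show that DPA is present. My next move is to split each preparation into two 1 ml portions of about 2 × 10^7 spores, one boiled and one kept at 37°C for an hour. Interference should show as a high unboiled reading that barely rises. Leaked DPA could look the same, so I will test both supernatants by terbium fluorescence. I will accept the batch if both show negligible DPA and a spike is recovered.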